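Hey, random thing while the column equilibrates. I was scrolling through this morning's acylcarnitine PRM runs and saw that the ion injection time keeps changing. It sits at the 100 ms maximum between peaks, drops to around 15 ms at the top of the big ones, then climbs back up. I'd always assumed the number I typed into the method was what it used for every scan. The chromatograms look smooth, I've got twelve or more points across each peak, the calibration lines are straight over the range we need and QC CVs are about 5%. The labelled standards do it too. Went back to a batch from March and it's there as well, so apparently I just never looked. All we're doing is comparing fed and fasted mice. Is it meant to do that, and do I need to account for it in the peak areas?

Yes, it's meant to do that, and you don't need to correct the areas. The 100 ms you typed is a ceiling. Automatic gain control collects ions until it reaches the AGC target or runs out of time, so it fills quickly at the top of a big peak and waits the full 100 ms when little is arriving.

The reported intensities are already scaled for injection time, so correcting them again would distort your results. The labelled standards do it for the same reason.

With twelve or more points per peak, straight calibrations and 5% CVs, your method is working well. Leave it as it is and carry on with the fed and fasted comparison.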